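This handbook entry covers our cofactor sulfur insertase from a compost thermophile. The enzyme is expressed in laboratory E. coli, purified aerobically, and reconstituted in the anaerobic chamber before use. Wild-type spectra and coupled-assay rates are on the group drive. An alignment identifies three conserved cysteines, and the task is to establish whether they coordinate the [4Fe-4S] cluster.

1. Prepare all single, double and triple alanine variants, because singles may retain around two-thirds of normal activity.
2. Scan immediately after purification, matching air exposure, and divide each A410/A280 by the wild-type value. Weak binding shows best here.
3. Reconstitute identically, desalt and rescan at equal concentrations. Refilling can hide the defect, so compare both stages.
4. Assay equal protein amounts, since progressive loss across folded variants supports the assignment.
5. Use the triple as the candidate cluster-free control, because tolerance of single substitutions varies between enzymes.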